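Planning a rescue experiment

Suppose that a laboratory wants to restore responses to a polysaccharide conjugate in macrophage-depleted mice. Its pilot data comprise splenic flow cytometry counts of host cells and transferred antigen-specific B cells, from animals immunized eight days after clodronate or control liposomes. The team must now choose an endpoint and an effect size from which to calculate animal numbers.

An effect size taken from raw counts may leave the rescue underpowered. Clodronate can greatly diminish the whole B cell pool despite the wait, making every subset appear poorly primed. Record that loss as a separate outcome. For each spleen, calculate donor subset events as a percentage of total B cell events, then power the study on the difference and variance of the logged percentages.

Findings are few and inconsistent across laboratories. First confirm the shrinkage, and check that treatment leaves donor frequencies unchanged in unimmunized recipients. If it leaves donor numbers unchanged instead, plan from counts.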